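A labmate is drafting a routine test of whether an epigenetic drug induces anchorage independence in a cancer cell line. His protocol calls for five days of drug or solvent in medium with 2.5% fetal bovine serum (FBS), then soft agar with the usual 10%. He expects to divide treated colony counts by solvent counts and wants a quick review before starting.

Most people would begin with this same ratio, trusting the serum in the agar to let any capable cell grow. The ratio does capture the drug's effect at 2.5%, but that trust may be misplaced. Drug-free LS174T cells, which colonize agar after growth in 10% FBS, manage poorly after close to five days in 3%, even in fully supplemented agar. This is only an informal finding and might not hold for his cells. If it does hold, a high ratio could mean that the drug rescued ordinary behavior.

The cheap fix is a second solvent culture, maintained in 10% FBS. He should process all three cultures in the same manner, plate matching numbers of viable cells, and examine the two solvent counts side by side.

If those are comparable, he can proceed as drafted for this line and timing. If the reduced-serum count is lower, he should carry both controls forward and also give the drug in 10% FBS. He should then report growth beyond the line's usual ability only if those treated cells outdo the 10% solvent culture.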